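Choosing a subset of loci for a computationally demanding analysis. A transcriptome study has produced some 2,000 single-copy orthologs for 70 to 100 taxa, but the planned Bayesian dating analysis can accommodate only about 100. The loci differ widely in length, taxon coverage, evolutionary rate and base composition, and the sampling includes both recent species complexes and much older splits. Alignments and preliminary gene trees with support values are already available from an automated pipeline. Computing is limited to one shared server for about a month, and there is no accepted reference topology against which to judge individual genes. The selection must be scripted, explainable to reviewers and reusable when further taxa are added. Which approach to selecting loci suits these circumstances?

Use a scripted filter followed by ranking with genesortR, which balances signal against biases such as saturation and compositional heterogeneity. First require about 70% taxon occupancy and 300 aligned bases, and remove long-branch outliers with TreeShrink. An ASTRAL tree from all 2,000 loci supplies the reference, with doubtful nodes collapsed to limit circularity.

Take the top 100, checking that they cover every calibration node and include faster loci for the species complexes. SortaDate is the simpler alternative when clock-likeness is the priority. Ranking on bootstrap support alone tends to favor long, fast genes. Support also feeds into genesortR, so if your pipeline used FastTree, whose values can run much higher than IQ-TREE's SH-aLRT, rescore about 50 loci in IQ-TREE and switch if they rank very differently.

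Time a short pilot, then compare dates against one or two random subsets. If runs are too slow, use MCMCTree's approximate likelihood on a fixed topology. Keep thresholds and seeds in a configuration file for reuse.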